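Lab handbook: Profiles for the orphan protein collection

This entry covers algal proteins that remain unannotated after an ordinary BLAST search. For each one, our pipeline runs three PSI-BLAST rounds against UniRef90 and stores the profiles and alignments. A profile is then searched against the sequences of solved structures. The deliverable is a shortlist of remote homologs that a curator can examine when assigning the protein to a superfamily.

1. Confirm that the request is for homologs. Distant hits can blur profiles used to predict per-residue secondary structure, where stacking rounds one and two may help. This job needs those distant hits.
2. Load the final checkpoint with `-in_pssm` and search as usual, because its wider family coverage improves sensitivity.
3. Inspect the alignments, since unrelated sequences can enter during iteration.
4. If these files are later reused for secondary structure prediction, compare rounds on validation chains first, because labs disagree about the benefit of early profiles.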